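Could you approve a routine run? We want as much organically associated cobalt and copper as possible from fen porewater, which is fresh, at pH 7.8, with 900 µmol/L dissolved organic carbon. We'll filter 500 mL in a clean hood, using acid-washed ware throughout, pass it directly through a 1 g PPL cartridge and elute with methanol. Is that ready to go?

Contamination is everyone's first fear with trace metals, but your hood and washed ware address it.

I'd look at the liquid going to waste. When collection relies on binding, weak binders vanish from the sample, however much you wanted them. DNA cleanup on beads does this: at around 40% isopropanol, most strands under 40 nucleotides are poured away.

Your weak binders are likely to be ligands that are charged at pH 7.8, and their metals will leave with them. In river water, loading at pH 2 retains about four times the organic matter. That outweighs the dissociation of complexes, doubling copper yield and quadrupling cobalt yield.

I suspect that porewater behaves similarly, so check first. Extract replicates untreated and at pH 2, adjusted with trace-metal-grade HCl, and adopt whichever gives the higher blank-corrected metal yields.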